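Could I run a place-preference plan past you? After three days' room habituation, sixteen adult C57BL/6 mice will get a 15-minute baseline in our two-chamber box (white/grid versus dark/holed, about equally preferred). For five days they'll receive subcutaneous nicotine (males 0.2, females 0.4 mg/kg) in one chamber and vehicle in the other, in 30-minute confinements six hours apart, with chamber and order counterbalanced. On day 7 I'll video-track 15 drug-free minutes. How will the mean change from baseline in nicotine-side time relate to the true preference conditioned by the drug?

Let's start with what, besides nicotine, could move a mouse between baseline and test. Ten injections and confinements could change how it feels about the box. A stressed mouse might favour the dark side, while a habituated one might explore the white side more. But both chambers get the same handling and exposure, and we've counterbalanced the drug side. Suppose every mouse drifts 60 seconds toward the dark: we add 60 seconds for the eight with nicotine there and subtract 60 for the other eight, leaving zero. To bias our mean, the drift would have to follow the nicotine assignment, and handling alone has no reason to do that. Nor are we assigning nicotine to each mouse's less preferred side, which would let regression to the mean pose as reward.

Next we might ask whether morning nicotine spills into the afternoon vehicle session and blurs the contrast. Its plasma half-life in mice is roughly ten minutes or less, so six hours leaves essentially none. Appreciable withdrawal is unlikely after one small daily dose, and balancing the order takes care of time of day.

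So we can expect the mean change in nicotine-side time to track the true conditioned preference, with sampling noise but no appreciable systematic inflation or masking. Because dose differs by sex, we should counterbalance within each sex and describe the pooled value as the average effect of 0.2 mg/kg in males and 0.4 mg/kg in females. The plan is sound.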